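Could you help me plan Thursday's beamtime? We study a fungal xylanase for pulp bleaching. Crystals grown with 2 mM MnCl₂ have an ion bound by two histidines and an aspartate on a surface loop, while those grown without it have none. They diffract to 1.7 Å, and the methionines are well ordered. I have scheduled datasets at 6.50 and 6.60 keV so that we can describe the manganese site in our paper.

Add 9.60 and 9.70 keV, which straddle the zinc edge. Your schedule can detect manganese, but a site that is half zinc would still give about a threefold rise between your two energies. Trace zinc generally binds these ligands more tightly, and dependence on MnCl₂ does not rule it out.

Begin with emission spectra at about 12 keV from both kinds of crystal. Scan the edges of manganese, zinc and any other metal that appears, adding a pair of energies for each extra metal. Collect everything from one crystal at low dose, and calculate anomalous difference maps with the same phases and resolution.

For each map, calculate A = f″(S) × site peak / mean sulfur peak, taking f″(S) as 0.8 near the manganese edge and 0.4 near the zinc edge. Dividing the rise in A across either edge by 3.4 estimates that metal's occupancy, though only roughly, because sulfur peaks are weak and B-factors differ.

If both edges give a rise, describe a mixed site. If time runs out before the zinc pair, call the manganese assignment provisional.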